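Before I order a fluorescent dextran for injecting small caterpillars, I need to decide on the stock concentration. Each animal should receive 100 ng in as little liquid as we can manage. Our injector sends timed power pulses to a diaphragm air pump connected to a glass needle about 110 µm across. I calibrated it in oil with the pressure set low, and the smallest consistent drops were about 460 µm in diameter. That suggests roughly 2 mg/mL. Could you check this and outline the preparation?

Your arithmetic is right for about 50 nL, but you may be able to halve that volume by using maximum pressure and a very short pulse. The pump needs time to build enough pressure to overcome surface tension at the tip. That is probably why a low setting fires consistently only with long pulses, which deliver more liquid.

Before making the whole stock, fire a little dextran solution into oil at full pressure for 10 ms. Measure several drops against a scale and take V = πd³/6. Work downward by 1–2 ms, stopping when shots drop out or become much more variable, and adopt the last reliable setting. Ease the pressure back if it jets.

Divide 100 ng by the measured volume. For example, 25 nL calls for 4 mg/mL. Recheck at the final concentration, since viscosity can raise the minimum, and allow for roughly 15% variation between shots.

These expectations rest on limited evidence in oil. Tissue pushes back, so repeat the pressure and duration sweep in spare caterpillars, checking delivery by recovered fluorescence.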